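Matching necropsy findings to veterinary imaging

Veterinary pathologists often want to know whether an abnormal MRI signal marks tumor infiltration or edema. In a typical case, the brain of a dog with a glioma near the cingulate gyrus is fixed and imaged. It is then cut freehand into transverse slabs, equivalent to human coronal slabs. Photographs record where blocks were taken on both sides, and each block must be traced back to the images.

Treat the hemispheres as two bodies that can move separately. Handling alters the fissure and seems to displace one side toward the nose relative to the other. Fitting the entire face as one mildly curved sheet can then misplace a medial tumor margin.

1. Mask each hemisphere in the 3D scan.
2. For each mask, align the photograph rigidly, then affinely, then with about 32 in-plane control points. Score agreement by the distance between modality independent neighborhood descriptors, which compare local structure across image types.
3. Complete each fit by moving those points within and through the plane in one optimization. A purely 2D warp can improve outlines while leaving depth wrong. Human tissue can require 6 to 7 mm, so avoid assuming that 3 mm suffices in dogs.
4. Form T = wT_left + (1 − w)T_right, letting w pass gradually from one to zero over the midline. Choose a width that aligns the callosum without folding.

Examine gray-white boundaries on both sides afterward. Blending is supported by appearance alone, and canine accuracy should be established from separate anatomical landmarks before margins are interpreted.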